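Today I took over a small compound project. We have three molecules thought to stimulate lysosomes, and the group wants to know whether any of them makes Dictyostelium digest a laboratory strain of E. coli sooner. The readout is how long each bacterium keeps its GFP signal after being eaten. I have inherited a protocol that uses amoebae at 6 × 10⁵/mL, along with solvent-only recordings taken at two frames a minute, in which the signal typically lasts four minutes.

Four minutes in the solvent control is only eight frames. An active compound might save one or two of them, and I could easily discard it as useless. I need a slower baseline before I use any compound.

Those cultures are thin, and growing them to a few million cells per millilitre can slow digestion severalfold. That is known for Klebsiella in one amoeba background, with no established mechanism, so I must see whether it holds for E. coli. I will run solvent-only cells grown to 0.7, 2, 3.5 and 5 × 10⁶/mL, then lock in the lowest density where the median reaches 15–20 minutes and the cells still travel and eat normally.

On each assay day, I will split one such culture among the solvent and the three compounds, so that density cannot masquerade as drug activity. I will compare Kaplan–Meier curves within each day, count days as replicates, and check that the controls remain slow and uptake is unchanged. Any hit will be a hit in dense cultures, and may not apply to thin ones.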